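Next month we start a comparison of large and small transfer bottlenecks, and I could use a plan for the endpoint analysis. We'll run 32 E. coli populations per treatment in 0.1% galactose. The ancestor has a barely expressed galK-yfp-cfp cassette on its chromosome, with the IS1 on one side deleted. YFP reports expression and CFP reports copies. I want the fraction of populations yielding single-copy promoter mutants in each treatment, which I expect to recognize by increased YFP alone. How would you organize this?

Use fluorescence to find candidates, then classify them by galK dosage and promoter sequence. With this cassette in 0.1% galactose, some clones amplify galK while CFP stays at its ancestral level. Deleting IS1 makes amplification much rarer but leaves some, and the hidden cases probably come from repeat-independent duplications that exclude cfp. Your proposed count would mix them with promoter mutants.

1. Streak every candidate population from both treatments. Pick one high-YFP colony and one sibling that looks ancestral.

2. Grow the pairs overnight in the evolution medium, so that unstable copies remain under selection. Extract genomic DNA from them and from the single-copy ancestor.

3. Use one primer pair within galK and another in a distant reference gene, outside the amplified region. Targeting galK is the essential part, since qPCR of cfp would only count the marker again.

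4. Make a genomic DNA dilution series and fit Ct against log10 input for each pair. Calculate efficiency as E = 10^(−1/slope), where 2 means perfect doubling.

5. Run both assays in three technical replicates on the candidate, sibling and ancestor.

6. For each gene, take ΔCt as the ancestor's mean Ct minus the sample's. Calculate copies by the Pfaffl method: E_galK^ΔCt_galK / E_ref^ΔCt_ref.

7. Sequence each candidate's promoter. Keep both assays, because sequencing alone exposes a false call without explaining why the clone is bright.

8. Score candidates with dosage above their sibling and ancestor as amplified, whatever their CFP. Finding one means retesting the whole class of clones with increased YFP alone. Put candidates with ancestral dosage and promoters in a separate group to examine for upstream or trans-acting changes.

For each bottleneck size, count the populations whose candidate has both one galK copy and a promoter mutation, divide by 32, and compare those two fractions.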